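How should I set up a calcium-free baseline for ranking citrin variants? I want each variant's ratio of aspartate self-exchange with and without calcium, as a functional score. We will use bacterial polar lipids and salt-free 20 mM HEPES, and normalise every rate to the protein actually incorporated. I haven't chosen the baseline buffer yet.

Best answer: Uneven reconstitution is the usual worry, but your normalisation covers that.

Look instead at what "without" will mean. When a baseline lacks an entire component, the difference includes every side effect of that component. In malaria parasites, candidate gene-activating domains are fused to the DNA-binding protein TetR, which can itself drive expression. Releasing the whole fusion from DNA therefore overstates the domain's contribution.

Likewise, chelation takes calcium from your negatively charged lipids as well as the protein. In salt-free buffer this can stop transport, apparently by destabilising the vesicles. Your ratios would be inflated, and you would be ranking variants on an artefact.

Make the baseline 20 mM HEPES at pH 7.4, 5 mM EGTA and enough MgCl₂ to leave about 1.5 mM free. Match that free magnesium in the calcium condition, and include magnesium from reconstitution onwards. Run a sensor-free construct alongside to reveal any remaining generic response. Expect wild-type citrin's ratio to be about one, so rank your variants by normalised transport rate in the magnesium buffer instead.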